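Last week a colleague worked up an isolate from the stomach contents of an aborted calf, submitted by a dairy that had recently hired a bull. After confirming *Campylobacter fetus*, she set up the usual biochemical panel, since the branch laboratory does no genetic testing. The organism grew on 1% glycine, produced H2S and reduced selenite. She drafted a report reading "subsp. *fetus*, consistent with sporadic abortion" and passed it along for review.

A positive glycine plate arises whenever a strain's tolerance reaches the concentration in the agar. It does not show how much more the strain could bear. Since tolerance in subsp. *venerealis* extends to 1.1%, both subspecies can give her result. The other two reactions offer no reassurance, because *venerealis* biovar intermedius shares them. Her draft could therefore pass off a notifiable venereal infection as an isolated loss while the bull moves to another farm.

She should replace it with "*C. fetus*, subspecies undetermined; *venerealis* not excluded" and find out where growth stops.

To do so, she should pour a set of plates with 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v) glycine. The closest levels differ by a single gram per liter, so the calculation must use the volume after blood is added. Each level needs two plates, inoculated from a McFarland 1 suspension and kept microaerobic at 36–37°C for approximately three days.

The dividing line has had little validation, and this particular set has had none. She should test both by including known *fetus*, classical *venerealis* and intermedius strains whose identities were established genetically. The run counts only when all three grow in the absence of glycine and *fetus* is the sole one growing above 1.1%.

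She should then record the top concentration giving unmistakable growth, and repeat the selenite test and H2S in cysteine medium. If both stay positive, **growth above 1.1% supports *fetus*, whereas growth ending at 1.0 or 1.1% indicates intermedius**. Classical *venerealis* would also fall short, but with both reactions negative. A doubtful endpoint or another combination calls for retesting or referral. Growth at 42.5°C is too unreliable to break a tie.

The revised report should list the levels used and mark the identification as presumptive. Genetic confirmation is needed if it points to either kind of *venerealis*, or if the bull's breeding certification depends on it.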